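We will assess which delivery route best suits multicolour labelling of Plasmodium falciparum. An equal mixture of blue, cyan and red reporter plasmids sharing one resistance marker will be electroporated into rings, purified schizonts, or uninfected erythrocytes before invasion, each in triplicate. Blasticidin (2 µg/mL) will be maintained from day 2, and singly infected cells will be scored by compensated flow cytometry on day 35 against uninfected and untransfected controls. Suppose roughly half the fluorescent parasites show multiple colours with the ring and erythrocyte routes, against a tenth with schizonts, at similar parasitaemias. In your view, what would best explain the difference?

Because your plasmids share one resistance marker, a parasite can survive with any one colour. Multiple colours therefore mainly record how many different plasmids its ancestor acquired and its lineage kept. A ring, or a parasite growing in a preloaded erythrocyte, can take up DNA from the surrounding host cytoplasm over many hours. In a segmented schizont, a brief pulse delivers DNA among many separate merozoites, which then invade fresh cells containing no plasmid. That plausibly gives each founder fewer molecules.

One alternative is that two differently coloured parasites in one erythrocyte are being scored as one multicolour parasite. You are gating on singly infected cells at similar parasitaemias, though, and the few double infections that escape the gate could hardly create a forty-point gap. Blue and cyan spillover is similarly unconvincing, since the same reporters and compensation apply to every route.

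The other consideration is the 35-day wait. Episomes segregate unevenly, so colours can be lost, and a few founders can dominate a culture. However, all routes experience the same drug pressure for roughly seventeen cycles, and their starting stages differ by at most about one cycle. Founder effects would tend to scatter the triplicates rather than consistently separate one route. Loss and selection for copy number can shift the absolute percentages, so these are not direct counts of initial uptake, but neither readily creates a fivefold difference without a difference in what was delivered.

The best explanation is that the ring and preloaded-erythrocyte routes deliver more plasmids per successfully transfected parasite, with co-delivered plasmids often inherited together, potentially as concatemers. Schizont electroporation more often establishes just one reporter type. I would choose rings or preloaded erythrocytes for colour combinations within a parasite, and schizonts for a population of mostly single-colour lineages.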